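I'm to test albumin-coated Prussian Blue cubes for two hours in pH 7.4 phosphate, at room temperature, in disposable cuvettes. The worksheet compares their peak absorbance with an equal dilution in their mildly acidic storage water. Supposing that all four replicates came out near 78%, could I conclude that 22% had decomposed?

I'd be turning an entire difference into one quantity. Anything else contributing would enlarge my answer, equally in every replicate. It reminds me of calling a whole centrifuge pellet aggregated protein, when some is easily dispersed material, possibly incompletely extracted membrane.

My difference includes a pH jump as well as two hours of ageing. That jump alone blue-shifts these particles' band and lowers it about 20% in seconds. Acid reverses it, so it isn't decomposition. Most of my supposed damage could therefore be intact particles absorbing less, and I couldn't claim 22%.

I'll amend the worksheet: blank with buffer, mix each replicate into buffer, and read near 685 nm within a minute. That value becomes its 100%, and I'll divide its two-hour reading by it.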